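A tube of amyloid-beta mixed with a non-ionic amphipol polymer can be full of fibrils while thioflavin T, the dye used to report them, barely glows. The polymer possibly covers the grooves where the dye sits. Electron microscopy, which needs no such grooves, shows the fibrils plainly.

Similarly, cells rich in HIV envelope protein may hardly stain with an antibody against its receptor-binding site, because a sugar chain stands in the way. Antibodies aimed elsewhere reveal the protein. In both cases, plentiful material escapes one probe and is found by another route.

**Worked case**

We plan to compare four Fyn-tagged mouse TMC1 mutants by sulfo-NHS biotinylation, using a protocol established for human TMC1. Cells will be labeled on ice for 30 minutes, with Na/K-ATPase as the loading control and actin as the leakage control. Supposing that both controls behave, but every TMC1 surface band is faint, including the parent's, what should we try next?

All of these bands depend on access to a single class of site. When access is poor, abundance appears low, and controls on other proteins cannot show it. Extracellular lysines correspond to the dye's grooves and the antibody's target. Modeling suggests that six of the seven lie against the membrane, while the last is salt-bridged in mouse but not human TMC1. Redesigning the constructs for better trafficking could therefore waste weeks.

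That explanation is untested, but Fyn-tagged mouse TMC1 is known to biotinylate weakly despite reaching the surface. Success with the human protein does not transfer, so change the measurement. Fuse mCherry to each C terminus, coexpress EGFP-CAAX, and take confocal sections alongside surface-targeted and ER-retained controls. For each blindly chosen cell, divide marker intensity in pixels where both channels exceed threshold by all above-threshold marker intensity. Expect about 0.5 with good delivery and nearly zero without it. Confirm by plasma membrane fractionation, probing for ER contamination, and keep any mutant that passes both tests.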